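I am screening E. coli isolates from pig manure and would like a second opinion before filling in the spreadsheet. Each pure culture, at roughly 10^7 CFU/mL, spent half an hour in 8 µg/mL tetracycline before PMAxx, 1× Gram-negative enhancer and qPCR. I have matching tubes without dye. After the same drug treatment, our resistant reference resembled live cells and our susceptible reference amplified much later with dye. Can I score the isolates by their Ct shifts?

First match the dye conditions to the antibiotic, judging by reference strains that were exposed to it. The enhancer is a hazard after ampicillin, when it can erase a resistant strain's signal without disturbing drug-free controls. Your drug is tetracycline, which presumably leaves membranes intact and needs the enhancer to reveal susceptible cells, and your references confirm the pairing works. So yes, score as planned. Subtract Ct without dye from Ct with dye. Values near the live control indicate presumptive resistance, and clearly larger values indicate presumptive susceptibility.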